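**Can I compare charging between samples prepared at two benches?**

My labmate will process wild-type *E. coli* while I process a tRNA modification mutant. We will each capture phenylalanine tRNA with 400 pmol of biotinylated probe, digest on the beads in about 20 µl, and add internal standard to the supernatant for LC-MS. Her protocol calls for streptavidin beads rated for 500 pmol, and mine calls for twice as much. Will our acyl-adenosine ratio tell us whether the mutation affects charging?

**Best answer:** Taken at face value, that ratio could show a charging defect in a perfectly normal mutant. Her beads already cover the probe, and doubling such an amount in a 20 µl digest lowers the signal by about 60%. Your internal standard cannot repair this, because it only meets the sample after the beads are gone.

Agree on one protocol first. The effect is known for your tRNA, but only with one bead product at one pair of masses, so check it with your materials. Divide a single wild-type RNA preparation into replicate captures at her bead amount and at yours. For each, calculate:

signal = (2′ area + 3′ area) ÷ standard area × (supernatant volume ÷ aliquot volume)

If you need larger peaks, put in more RNA. Moving from 250 to 500 µg of total RNA gives around 75% more, although gains past that are uncertain.

Take her bead amount as the default, switch only if yours gives more signal, and run both strains with identical bead mass and RNA input.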